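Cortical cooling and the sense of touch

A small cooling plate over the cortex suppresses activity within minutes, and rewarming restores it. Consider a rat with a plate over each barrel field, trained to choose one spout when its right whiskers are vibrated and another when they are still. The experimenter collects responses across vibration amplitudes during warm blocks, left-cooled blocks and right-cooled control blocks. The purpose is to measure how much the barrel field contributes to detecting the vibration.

Cooling one hemisphere, like any unilateral silencing, can bias the answer itself. Contralateral suppression can favour "no" and ipsilateral suppression "yes", so their difference exaggerates sensory loss.

Add blocks with both plates cooled, keeping each at its unilateral temperature, and include stimulus-free trials throughout. Fit logistic curves and compare all three conditions with warm blocks. Results differ across laboratories, so verify that opposing shifts in intercept and false alarms cancel under bilateral cooling. If they do, the remaining slope reduction estimates the sensory contribution, which may be far smaller than it first appeared.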